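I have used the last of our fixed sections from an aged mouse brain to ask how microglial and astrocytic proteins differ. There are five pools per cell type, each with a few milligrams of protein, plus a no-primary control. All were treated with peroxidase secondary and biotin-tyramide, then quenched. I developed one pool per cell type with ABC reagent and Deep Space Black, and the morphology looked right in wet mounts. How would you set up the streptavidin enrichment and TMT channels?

Plan on eleven channels, and float the black sections off their slides. It may seem safer to omit them because ABC contains avidin, but they remain usable after hot detergent extraction, probably because the avidin denatures and releases the tissue-bound biotin. Omitting them would waste irreplaceable material and widen your confidence intervals by roughly a fifth.

Keep every pool separate. Sonicate in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, and allow the whole hour at 99 °C. After clarifying, take equal protein amounts, reduce and alkylate. Bring the SDS down to 2%, bind to streptavidin beads, wash and digest there. Randomize the channels and flag the stained pair.

This practice rests on little evidence, and individual proteins could be slightly affected, so verify it in your run. Each flagged sample should fall with its cell type on a principal component plot and clustered heatmap. Check unnormalized totals, too, and whether stained-to-unstained log ratios stray consistently beyond those between unstained pools. If so, fit a staining covariate or remove the pair. Describe your replicates as technical.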